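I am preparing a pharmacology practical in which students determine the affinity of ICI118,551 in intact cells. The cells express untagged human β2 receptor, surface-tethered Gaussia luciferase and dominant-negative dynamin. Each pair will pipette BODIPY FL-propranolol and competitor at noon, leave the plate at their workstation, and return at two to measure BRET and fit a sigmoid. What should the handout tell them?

Give each pair an ice tray, and have the plate stay on it from noon until two. On a warm bench, the weakest ICI118,551 doses raise BRET, producing a hump that a sigmoid cannot describe. The dynamin mutant is no safeguard, because the signal tracks surface receptor abundance and receptors can still arrive. Drug-induced delivery is only a proposed explanation, but cold incubation does restore the expected shape.

The handout should specify 300 nM tracer in HEPES-buffered saline, with controls containing no tracer, tracer alone and saturating competitor. Students then add 5 µM native coelenterazine, skip washing, and immediately read the 530/480 nm ratio. They should subtract the no-tracer value, scale to tracer alone, and look for repeatable values above 100%. Tell them never to erase these or force the plateau.

A monotonic curve can take a one-site fit, with an IC50 of roughly 10 nM expected. Supply a Kd measured on ice for Ki = IC50/(1 + [tracer]/Kd). Before class, verify that longer chilling leaves the IC50 unchanged.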